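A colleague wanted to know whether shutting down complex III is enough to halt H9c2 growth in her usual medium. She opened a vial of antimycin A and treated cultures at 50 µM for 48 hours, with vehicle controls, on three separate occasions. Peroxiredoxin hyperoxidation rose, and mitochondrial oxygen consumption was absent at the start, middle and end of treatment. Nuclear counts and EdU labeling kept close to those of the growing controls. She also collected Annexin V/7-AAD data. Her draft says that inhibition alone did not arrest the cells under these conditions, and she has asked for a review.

Her reading is sound, and she can finish with the data she has.

Using one vial becomes a problem when cells stop growing and the arrest is credited to complex III. At this concentration, an individual antimycin lot can arrest H9c2 cells even though others do not, and the hyperoxidation blot looks much the same either way. Had her cultures stalled, I would have requested about three lots from at least two suppliers, tested together.

Her cells, however, kept dividing while respiration was blocked throughout. There is no arrest for a peculiarity of the vial to explain. Even if another lot stopped growth, her result would still show that the block alone is insufficient in this medium.

I recommend completing the analysis in the normal way.

1. Plot oxygen consumption at all three times beside vehicle. This carries the most weight, because it rules out an inactive stock or inhibition that wore off.
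2. Convert the nuclear counts to doublings, using log2(final count/initial count), for each condition on each occasion.
3. Show the three treated-minus-vehicle differences with their mean and confidence interval. Continued growth does not exclude a modest slowdown, so she should avoid claiming that there was no effect.
4. Present the EdU fractions as evidence that DNA synthesis continued during treatment.
5. Include the Annexin V/7-AAD results, since a growing population can still contain some dying cells.
6. Give the supplier, lot number, serum batch, medium composition and exposure time in the methods.

She should keep the words "under these conditions." Sensitivity can vary with serum, and other cardiac cells may be far less tolerant, so the statement covers her H9c2 cultures over 48 hours. With that scope, the conclusion can go forward as drafted.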